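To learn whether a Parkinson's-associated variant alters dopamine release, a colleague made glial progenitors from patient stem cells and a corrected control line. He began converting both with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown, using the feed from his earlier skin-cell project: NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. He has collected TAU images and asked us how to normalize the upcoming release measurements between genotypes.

His feed came from a fibroblast project, but these cells are glial progenitors. CHIR99021 helps fibroblasts become tyrosine hydroxylase (TH)-positive, preferably in DMEM/F12:Neurobasal with N2, yet it hinders glia, and NDiff227 is a poor base for them. He risks comparing wells with hardly any dopamine-producing cells. Normalizing cannot rescue such a weak signal, and TAU images would give no warning.

We recommend restarting both lines. He should supply 2 µg/mL doxycycline continuously from the day after transduction, then switch on day 3 to Neurobasal with B27 and the usual trophic factors, omitting all five cocktail components. A gain in TH efficiency of around twelvefold is plausible. It has not been widely replicated, so he should keep some wells of each line in the old feed and compare across independent batches.

He should count TH-positive cells at day 14, confirm DDC expression, and measure potassium-evoked release around day 21. He can then normalize release to TH counts in matched wells. Total protein would mislead him, because unconverted glia continue to multiply.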